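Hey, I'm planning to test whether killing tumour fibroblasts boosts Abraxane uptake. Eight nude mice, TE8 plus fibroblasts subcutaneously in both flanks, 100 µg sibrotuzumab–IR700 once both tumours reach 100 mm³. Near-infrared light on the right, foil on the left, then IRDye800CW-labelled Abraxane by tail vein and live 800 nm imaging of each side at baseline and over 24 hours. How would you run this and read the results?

I'd run it as the paired comparison you've planned, and read a consistently higher right-to-left signal as greater accumulation of labelled Abraxane after treatment.

Give the conjugate about a day to localise, then illuminate at 690 nm, starting around 50 J/cm². Take the 800 nm baseline, inject Abraxane about an hour after illumination, and image at 1, 3, 6, 12 and 24 hours with fixed exposure and positioning. Subtract each tumour's baseline, then compare the areas under the curves as eight pairs.

Skin and depth do attenuate fluorescence, but to mimic uptake they would have to favour the right side consistently. These are size-matched tumours under the same thin, hairless skin, which 800 nm light crosses well, so small differences should just add scatter. Both sides also share the injected dose and clearance.

A ratio that stays above one through 24 hours supports better delivery and retention, while an early rise that fades suggests transient leakiness. A ratio near one, with fibroblast loss confirmed in sections, argues against a useful boost.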